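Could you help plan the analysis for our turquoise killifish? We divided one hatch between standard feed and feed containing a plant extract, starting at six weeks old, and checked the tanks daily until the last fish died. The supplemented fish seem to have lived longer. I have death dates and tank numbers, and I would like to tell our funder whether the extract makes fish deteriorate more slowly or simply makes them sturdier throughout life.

Budget for a second, independently reared hatch. One hatch can attribute a benefit to the Gompertz slope and the next to baseline hazard, because these estimates offset each other. Even bootstrapping by tank misses differences between hatches. How often this happens in fish is uncertain.

For now, send the funder survival curves and the Cox hazard ratio, leaving the explanation open whatever the P values. Later, fit the hatches separately. For each parameter, divide the difference between their treatment effects by √(SE₁² + SE₂²) to assess disagreement. Label the extract only when direction and magnitude both repeat.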